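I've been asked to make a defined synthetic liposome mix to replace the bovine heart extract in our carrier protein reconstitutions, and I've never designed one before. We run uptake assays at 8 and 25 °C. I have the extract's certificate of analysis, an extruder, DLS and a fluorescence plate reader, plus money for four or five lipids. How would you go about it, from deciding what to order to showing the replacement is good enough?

I'd order DOPC, POPC, DOPE and tetraoleoyl cardiolipin, and start with DOPC/DOPE/cardiolipin at 50:35:15 mol%, which stays fluid at 8 °C. Adjust towards your certificate, converting weight to mole percent. Spend the fifth slot on heart cardiolipin, in case your carrier prefers its linoleoyl chains.

Screen 5, 10 and 20% cardiolipin first, since mitochondrial carriers often depend on it. Extrude 21 times through 100 nm, aim for a DLS polydispersity below 0.2 after reconstitution, and check calcein retention at both temperatures. If vesicles leak, check detergent removal, then replace some DOPE with POPC.

Compare the best mix with extract in three independent reconstitutions, measuring initial uptake per incorporated protein, Km and inhibitor sensitivity at both temperatures, with protein-free controls. Agree on a pass mark beforehand, such as rates within 20%, and reserve enough extract now.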